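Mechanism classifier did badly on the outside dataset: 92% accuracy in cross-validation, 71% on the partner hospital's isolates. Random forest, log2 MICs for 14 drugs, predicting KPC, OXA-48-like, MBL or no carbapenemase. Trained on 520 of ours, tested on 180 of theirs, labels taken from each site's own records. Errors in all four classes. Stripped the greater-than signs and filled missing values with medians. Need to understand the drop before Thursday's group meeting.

My best bet is that preprocessing turned panel differences into false MIC differences. Stripping the signs makes >8 and >32 look two dilutions apart, and median filling gives any drug they don't test a misleading constant. I'll compare ranges and missingness by site first, then keep shared drugs, clip both datasets to common limits and retrain. Imposing their ranges and gaps on our validation folds will show how much of the drop this reproduces.

Next, the 92% may be inflated by repeat patients or outbreak clones spanning folds. I'll rerun cross-validation grouped by patient, and by clone where known, imputing within each fold.

The labels may also differ. I need to ask how they confirmed mechanisms, coded dual producers and defined "no carbapenemase", which could mean never tested. PCR on about 20 confident errors would check that.

If a gap remains, I'll compare species and class mix, with per-class recall. Real population differences would call for training on both sites and testing at a third.

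For Thursday, I'll bring the MIC distributions, both confusion matrices and accuracy after each correction. The 71% (95% interval roughly 64 to 77%) stays as the external result, with anything tuned afterwards labelled exploratory.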